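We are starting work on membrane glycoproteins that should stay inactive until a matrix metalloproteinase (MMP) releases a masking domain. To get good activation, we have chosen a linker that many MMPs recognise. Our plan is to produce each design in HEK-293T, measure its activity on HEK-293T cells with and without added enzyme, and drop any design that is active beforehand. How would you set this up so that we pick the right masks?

Before dropping any design, compare its undigested activity with an unmasked control and with the same mask on a length-matched 3C protease linker. HEK-293T cells make MMPs that can activate proteins like yours almost completely, during production or readout, so your rule could eliminate your best masks. Results are not the same in every lab, so work through this with your own cells.

1. Tag the mask. Blot undigested and MMP-digested product side by side, detecting both the tag and the glycoprotein. A cleaved molecule has no tag and migrates further.

2. Assay equal amounts of the three constructs, and include a mock preparation. Verify that digestion recovers activity, because a nonfunctional design also gives a low baseline.

3. Calculate leak as (undigested − mock)/(unmasked − mock). Zero means silent, and one means as active as the unmasked protein.

4. Where leak is acceptable, carry on with your present cells. Where the 3C version also leaks, strengthen the mask. Where leak is confined to the MMP version, keep the mask and consult the blot. Suspect the producer cells if the product is already cleaved, and the assay cells if it is whole.

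5. To counter cleavage by the cells, titrate the broad-spectrum inhibitor marimastat, covering both stages when in doubt. Used throughout, it lowers background in a dose-dependent way but leaves some activity. Remove it before you digest anything on purpose.

6. If that residue is more than you can accept, delete MMP-2, -11, -15, -16 and -17. Electroporate Cas9 with three guides per gene, isolate single cells by sorting and sequence all five loci. In a single-round assay, using these cells at both stages eliminates the background, yield is preserved, and MMP-7 gives back full activity. Move both production and readout into the verified line, and choose your masks from those measurements.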